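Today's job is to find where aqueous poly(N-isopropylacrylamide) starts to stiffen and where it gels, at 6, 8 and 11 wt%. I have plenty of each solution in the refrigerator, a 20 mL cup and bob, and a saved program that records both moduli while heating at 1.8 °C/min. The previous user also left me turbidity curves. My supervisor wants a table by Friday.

My first instinct is that the saved program will read high because so much liquid warms slowly. But the sensor takes time to warm too. Displayed minus actual temperature is about the ramp rate multiplied by the difference of sample lag minus sensor lag, so I could just as well read low. The turbidity curves cannot settle this, since they come from different hardware.

Labs do not all see the same shift, and a slow sensor is only a likely explanation, so I need my own check. I will put a thermocouple in the liquid and run 0.2, 0.5, 1 and 1.8 °C/min at 5 rad/s, reloading each time because associations linger. Only onsets from the flat, slow end of that series will go in the table. I will confirm this at each concentration and check that frequency does not move them.

I also need two columns. The G′ upturn goes under "pre-gel onset", as it can come before gelling and clouding. "Gel point" gets the temperature where isothermal sweeps show tan δ constant across frequency.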